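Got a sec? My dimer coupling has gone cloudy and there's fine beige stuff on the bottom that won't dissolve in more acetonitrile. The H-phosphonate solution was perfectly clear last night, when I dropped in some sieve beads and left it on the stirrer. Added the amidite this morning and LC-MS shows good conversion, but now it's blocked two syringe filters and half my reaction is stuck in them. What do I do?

Stop using the syringe filters, but keep them. The beige solid is almost certainly molecular sieve that the stir bar ground up overnight. Your conversion is good, so the dimer should be fine and mostly recoverable.

1. Recover what is stuck. Pull back gently on each plunger and return the syringe contents to the flask, then draw a few mL of dry acetonitrile backwards through each filter. If they stay blocked, cut them open and soak the membranes twice in acetonitrile. Don't force them, as they can pop off and spray you.

2. Combine the rinses and oxidize or sulfurize now, if you haven't already, with the dust still in. The phosphite triester is the fragile stage, so this matters more than getting a clear solution. Use your usual reagent, typically about 3 equivalents of tert-butyl hydroperoxide for 30 minutes for the phosphate, and confirm completion by LC-MS.

3. Filter through 1 to 2 cm of Celite packed in a wide sintered funnel and wetted with acetonitrile. Stir a little Celite into the mixture first and use gentle vacuum, scratching the surface if it slows. For only a few mL, it is easier to centrifuge in capped polypropylene tubes at about 3,000 g for five minutes and decant.

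4. Wash the solids three times with acetonitrile and spot the last wash on a TLC plate to check for UV absorbance. If product is still coming off, or recovery looks low, wash with 1:1 dichloromethane and acetonitrile.

5. Quench any peroxide as usual before concentrating, then carry on.

Do get the solids out before detritylation, because sieves consume acid and can stall it. In the unlikely event that much dimer is still missing, shake a pinch of the solid with aqueous acetonitrile, spin it down and check the liquid by LC-MS.

Next time, stand the solution over 3 Å beads overnight without stirring, then transfer the clear liquid to a dry flask for coupling.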